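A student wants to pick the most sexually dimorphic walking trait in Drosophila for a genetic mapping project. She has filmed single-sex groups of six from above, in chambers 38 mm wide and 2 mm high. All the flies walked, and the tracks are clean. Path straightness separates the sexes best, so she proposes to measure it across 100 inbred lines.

**Why might she map the wrong trait?**

A 2 mm ceiling distorts locomotion roughly one and a half times as much in females, probably because they are bigger. Her dimorphism could partly reflect confinement.

**What should she do first?**

She should film both sexes at 3 mm and rank the traits again, separating edge from centre because overall averages can hide effects.

**Would 2.5 mm be safer for tracking?**

That height is untested, and single-sex video averages largely tolerate identity swaps anyway. Hand-correcting a few videos will check this.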